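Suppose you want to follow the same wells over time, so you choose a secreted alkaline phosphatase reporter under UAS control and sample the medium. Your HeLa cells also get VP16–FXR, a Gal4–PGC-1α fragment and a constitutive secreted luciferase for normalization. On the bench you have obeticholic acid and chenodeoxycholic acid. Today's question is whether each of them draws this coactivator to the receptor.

Before you transfect, put one more plasmid on your list: RXRα, with no Gal4 or VP16 attached. You might object that Gal4 already holds the DNA, so why would FXR need its partner? Well, dimerization is also linked to how FXR binds ligand and coactivator. You are making a lot of FXR, and the cell's own RXR may not keep up. That explanation is still a hypothesis, but the practical danger is a flat readout from a perfectly good ligand.

Can you get around it with a powerful agonist? Don't count on that. Even obeticholic acid can look inactive toward PGC-1α. And changing the reporter does nothing to help the complex form.

So set up wells without RXR and wells with a range around 5 ng, at 96-well scale, topping up with empty vector. Give each mix vehicle and both ligands, and divide each normalized signal by its own vehicle value. Carry forward the lowest dose that works consistently. Our knowledge here comes from just one cell line and two constructs, so trust your pilot.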